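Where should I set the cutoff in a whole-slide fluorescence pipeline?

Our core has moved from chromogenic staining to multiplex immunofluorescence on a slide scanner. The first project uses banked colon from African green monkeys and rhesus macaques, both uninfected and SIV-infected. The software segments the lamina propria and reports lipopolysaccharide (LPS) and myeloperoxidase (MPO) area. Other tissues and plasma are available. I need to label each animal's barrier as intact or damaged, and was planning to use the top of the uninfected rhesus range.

That cutoff would label healthy green monkeys as damaged. They normally have more colonic LPS and MPO-positive cells than healthy rhesus, overlapping some chronically infected rhesus, yet their epithelium is intact and their peripheral nodes hold almost no LPS. On any instrument, local signal reflects uptake, retention and resident cells as well as leakage. Set up the pipeline this way.

1. Give each species and tissue its own uninfected baseline, and judge departures against variation between animals. This matters most. Stain the groups together, with chronically infected rhesus as a positive control.
2. For LPS-core and MPO, calculate 100 × positive area / tissue area. Average about 9–12 regions equivalent to 200× fields to get one value per animal.
3. Add claudin-3. Trace three or four long stretches of epithelium at the equivalent of 100×, and calculate 100 × damaged length / total length.
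4. Add a second microbial stain, such as polyclonal anti-E. coli. Expect it to be sparse in green monkeys even where LPS is plentiful.
5. Scan a distant node, such as the axillary, for both microbial markers. They can be abundant there in chronically infected rhesus.
6. Check your labels against plasma LPS, soluble CD14 and intestinal fatty acid-binding protein, ideally from the same animals.

Call a barrier damaged when staining exceeds its own baseline alongside epithelial breaks and microbial products in distant nodes. High, steady staining with continuous epithelium and clean nodes indicates local containment. In infected green monkeys, expect flat LPS and only a brief MPO rise around days four to six.

The evidence for this baseline is narrow, resting on few adult males of Caribbean origin. Diet, microbiota or staining batch could contribute, and there is no reliable conversion factor between the species, so let your own uninfected animals set the ranges.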